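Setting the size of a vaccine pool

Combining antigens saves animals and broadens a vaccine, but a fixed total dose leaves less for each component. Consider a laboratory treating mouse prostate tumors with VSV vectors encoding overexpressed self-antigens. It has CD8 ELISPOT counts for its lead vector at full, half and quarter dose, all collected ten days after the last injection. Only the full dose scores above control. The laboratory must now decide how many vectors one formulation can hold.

Pool size depends on the lowest dose that is immunogenic, and that estimate depends on when the response is read. CD8 responses to self-antigens can continue to expand after antiviral responses begin to decline. A reduced dose may thus appear inactive on day 10 and prove positive on day 30. Taken alone, the early counts could wrongly rule out pooling.

Repeat the titration with the decisive harvest about 30 days after dosing ends. Bring every group to the same total dose with irrelevant vector, and include a group given only that vector, with any checkpoint treatment matched. Fix harvest dates in advance and record deaths, as selective survival inflates late means. Subtract unstimulated from stimulated spots, multiply by 10^6, and divide by CD8 cells plated.

Find the lowest dose that exceeds the concurrent control. Divide the total allowable dose by it and round down to obtain a provisional pool size, then verify each component in the actual mixture.

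Support for the delayed rise is limited, so retain an early cohort to check it locally. Tumor control requires a separate test.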